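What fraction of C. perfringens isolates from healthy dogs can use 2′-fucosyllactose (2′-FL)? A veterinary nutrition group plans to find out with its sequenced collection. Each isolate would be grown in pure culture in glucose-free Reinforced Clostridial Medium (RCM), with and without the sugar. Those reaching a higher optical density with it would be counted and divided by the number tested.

Begin with how extra turbidity arises. An isolate must be capable of using the sugar, and it must actually do so in the broth supplied. Equal densities can result from failure of either condition.

For C. perfringens, the second failure is known to occur. Growth in RCM flattens early regardless of 2′-FL, and little is used. In yeast-Casitone (YC) medium, those same strains consume it and form more organic acids. Counting in RCM therefore risks underestimating the fraction, and the procedure follows from that.

1. Use conditions in which consumption occurs. Make YC from the YCFA recipe, omitting fatty acids and the usual sugars. Culture each isolate for 48 h with 1% (about 20 mM) 2′-FL.

2. Account for other sources of a result. A no-sugar culture measures what the broth alone supports, uninoculated medium shows how much 2′-FL survives incubation, and a known user shows that the assay works.

3. Observe the substrate, since density is indirect. Run the 48 h supernatants on thin-layer plates next to 2′-FL, lactose and fucose.

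4. Combine the observations. Use in YC means less 2′-FL together with growth or organic acids above the no-sugar culture. Anything else is "use not detected" under the stated conditions, as long as the known user consumed the sugar. Note isolates that only cleave it, leaving both lactose and fucose.

5. Decide which negatives merit further media. A GH95 fucosidase can act only if the enzyme goes out or the sugar comes in. Search, therefore, for both a signal peptide and a fucosyllactose transporter with its binding protein. Concentrate retesting on intact genes with either route, treating these as clues, since some strains with a secreted-fucosidase gene remain poor users. An intracellular enzyme without the transporter leaves the pure-culture negative standing.

The group should run the collection in YC and report confirmed users divided by isolates validly tested, as the fraction using 2′-FL in that medium.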